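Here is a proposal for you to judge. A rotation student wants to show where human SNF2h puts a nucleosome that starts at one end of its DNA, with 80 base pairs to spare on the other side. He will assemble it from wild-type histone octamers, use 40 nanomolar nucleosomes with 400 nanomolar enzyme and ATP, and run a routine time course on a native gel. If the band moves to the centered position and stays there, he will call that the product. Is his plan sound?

Yes, it is. Some of you will be uneasy about trusting a plateau, so let's recall when that worry is justified. Take a nucleosome with just one intact acidic patch, on the side with the flanking DNA. Excess SNF2h carries that particle through the center and off the far end. Give the same kind of particle a limiting amount of Drosophila ACF, and it can look centered all afternoon, with further movement appearing only overnight or days later. In those cases, the centered band is an intermediate.

Now look at what our student is assembling. His octamers are wild type, so both acidic patches are intact and the histone core is symmetric. He also has ten times as much enzyme as nucleosome, so scarce enzyme isn't holding anything back. For excess SNF2h on symmetric nucleosomes, an ordinary time course is the right tool, and he has no reason to add days of sampling.

Tell him to run it as planned, with the usual no-ATP lane, and to report the stable centered band as his product.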